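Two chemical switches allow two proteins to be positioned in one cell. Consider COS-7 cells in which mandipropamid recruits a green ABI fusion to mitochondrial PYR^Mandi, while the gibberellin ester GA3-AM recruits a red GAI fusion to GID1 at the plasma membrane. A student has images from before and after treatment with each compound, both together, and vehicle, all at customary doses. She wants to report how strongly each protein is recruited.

Measure each protein's background-subtracted intensity at its target, divide by its cytosolic intensity, and compare the change after treatment with vehicle. Attribute each response to the matching compound.

That attribution needs more care when an engineered receptor meets its parent's ligand, as when micromolar ABA-AM, an abscisic acid ester, weakly activates PYR^Mandi. Here the second ligand is a gibberellin, which acts through an unrelated receptor and partner, and the two systems are orthogonal. The student can keep her doses and report the enrichments without an extra selectivity titration.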